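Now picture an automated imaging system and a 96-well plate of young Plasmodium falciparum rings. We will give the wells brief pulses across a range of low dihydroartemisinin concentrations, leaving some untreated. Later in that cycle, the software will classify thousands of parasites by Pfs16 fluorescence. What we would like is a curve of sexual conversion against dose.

More Pfs16-positive cells need not mean more gametocytes, however many you image. In briefly treated NF54-10.3-Tom early rings, the stained fraction climbs that cycle while reporter and Giemsa counts hold roughly steady, so our setup needs checking.

Run a companion plate. Wash out the drug, measure day-1 parasitaemia before schizonts burst, and keep 50 mM N-acetylglucosamine on from then. Read gametocytaemia by Giemsa on day 4, divide by that parasitaemia and multiply by 100. Plot this as your conversion curve, with gametocytaemia alongside, and call any fluorescence-only increase unconfirmed conversion.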